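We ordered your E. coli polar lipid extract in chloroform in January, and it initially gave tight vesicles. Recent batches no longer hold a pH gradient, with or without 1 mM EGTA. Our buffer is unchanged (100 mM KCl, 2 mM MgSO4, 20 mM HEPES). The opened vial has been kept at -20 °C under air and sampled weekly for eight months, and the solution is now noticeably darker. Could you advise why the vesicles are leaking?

The most likely cause is that the lipid has degraded. Darkening after eight months of repeated exposure to air points to oxidation, while condensed moisture and acid from ageing chloroform promote hydrolysis. The resulting oxidised lipids, lysolipids and fatty acids make membranes leaky, particularly to protons. EGTA cannot reverse this, and we recommend replacing the vial.

For the new stock:

1. Let it reach room temperature before opening, then divide it into single-use glass vials with PTFE-lined caps, using a glass syringe.
2. Flush with argon or nitrogen and store in the dark at -20 °C. Aim to use it within about three months of opening.
3. Dry each film under nitrogen, then under vacuum for at least two hours, because residual chloroform also causes leaks.

To confirm the cause, prepare protein-free vesicles from old and fresh lipid side by side in your usual buffer and compare gradient decay. While waiting for fresh material, you can run the old stock on silica TLC in chloroform/methanol/water (65:25:4), where streaking or extra spots would support degradation.

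If fresh lipid also leaks, check for residual detergent or ionophore carryover on glassware, cuvettes and the extruder. Should that not resolve it, please send us the lot numbers and your traces.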